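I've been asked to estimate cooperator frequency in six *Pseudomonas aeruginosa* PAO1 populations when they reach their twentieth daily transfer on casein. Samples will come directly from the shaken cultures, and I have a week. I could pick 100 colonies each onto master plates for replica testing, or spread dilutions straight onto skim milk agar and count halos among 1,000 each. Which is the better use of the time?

The obvious worry, that some types survive frozen storage better, doesn't apply to fresh samples. What bothers me is judging a complete function by one outward sign. A sign can persist after something else essential has gone, so the error runs towards optimism. I remember that algae left in the dark can give a healthy fluorescence ratio without any detectable photosynthetic electron transport.

My sign would be clearing by LasB, while feeding on casein also depends on a secreted aminopeptidase. A thousand colonies would give me a precise overestimate of cooperation.

Halos can't establish cooperation, because rpoS mutants clear milk normally and cheat on that aminopeptidase. By day 20 they could be a quarter of a population. I'll make master plates, include wild-type, lasR and rpoS controls, and replicate onto milk, adenosine for LasR function, and ammonium-free M9 with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate as sole nitrogen source. Marginal or no growth on the last, after 24 hours at 37°C, means a provisional cheater. Then I'll grow representatives alone on casein and compete them 1:99 against a cooperator, making sure to include my apparent cooperators.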